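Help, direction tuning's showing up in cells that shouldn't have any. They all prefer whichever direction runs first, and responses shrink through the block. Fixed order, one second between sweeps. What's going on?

That's almost certainly adaptation. The first sweep hits a rested cell, one second isn't enough for recovery, and the fixed order turns that decline into apparent tuning. To confirm it, repeat one direction for a whole block, which should produce the same decline.

Shuffle the directions afresh on each of at least five repeats, and leave five to ten seconds between sweeps, lengthening the gap until identical sweeps give equal responses. Adapt to the background (and laser, if imaging) for a minute beforehand, hold it steady between sweeps, and discard a couple of warm-up sweeps.

If responses don't recover after a few minutes' rest, check for bleaching or a deteriorating recording. I'd rerecord the affected blocks, since direction and order can't be reliably separated in them.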